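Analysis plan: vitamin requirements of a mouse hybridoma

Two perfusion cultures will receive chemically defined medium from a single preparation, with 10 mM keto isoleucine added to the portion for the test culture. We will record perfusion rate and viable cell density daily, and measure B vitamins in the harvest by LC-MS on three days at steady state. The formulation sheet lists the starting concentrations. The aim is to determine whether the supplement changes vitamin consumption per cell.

Riboflavin will be assayed in each finished medium, with a labeled internal standard, before and during feeding. Keto isoleucine can deplete it without cells, even while thiamine holds steady, so using formulation values would count chemical loss as consumption. A loss of roughly two thirds is plausible at this dose, but the evidence is thin and only our measurements will be used.

Uptake will equal perfusion rate × (that culture's measured inlet − outlet)/viable cell density, corrected for loss in cell-free medium under vessel conditions. If the inlets differ, we will restore riboflavin and retest before attributing effects to the supplement.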